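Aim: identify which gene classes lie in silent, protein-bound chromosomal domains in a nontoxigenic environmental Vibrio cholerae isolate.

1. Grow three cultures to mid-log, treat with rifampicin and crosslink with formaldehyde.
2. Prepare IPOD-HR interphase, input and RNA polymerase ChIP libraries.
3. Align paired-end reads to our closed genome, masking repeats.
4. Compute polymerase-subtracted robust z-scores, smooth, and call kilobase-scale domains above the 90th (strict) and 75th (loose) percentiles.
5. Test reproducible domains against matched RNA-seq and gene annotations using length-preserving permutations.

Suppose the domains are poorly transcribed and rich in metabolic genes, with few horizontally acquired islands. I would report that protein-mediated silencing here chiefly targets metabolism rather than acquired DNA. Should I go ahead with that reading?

Your reading depends on acquired DNA having a fair chance to appear among the called domains. Using your own closed genome means isolate-specific islands will be represented. Repeat masking will remove some transposases and parts of the superintegron, but most island sequence should remain mappable with paired reads. Active metabolic genes could look protein-bound because of polymerase, although rifampicin, ChIP subtraction and their low expression make that unlikely.

The extraction is harder to dismiss. IPOD-HR measures DNA recovered from the phenol-chloroform interphase, which need not include every protein-bound fragment. In V. cholerae, H-NS coats and bridges AT-rich acquired DNA. Once crosslinked, such dense complexes could pellet during lysate clarification or partition away from the collected layer. If they are lost before the input is taken, both libraries will underrepresent them. If they are lost afterwards, they can score as strongly depleted. Either way, some of the most heavily silenced DNA could appear unoccupied.

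Both of your thresholds select the upper tail, so relaxing from the 90th to the 75th percentile would not recover those regions. The cutoffs would instead select the best of what remains, plausibly metabolic genes that are simply uninduced in this medium. The bias would reproduce across cultures and survive permutation testing. Low transcription within the called domains also says nothing about whether islands outside them are silenced.

I would hold that conclusion and make two checks. First, inspect the annotated islands directly, comparing input coverage, signed scores before and after polymerase subtraction, and expression. Silent, AT-rich islands in extended troughs would suggest failed recovery. Second, test several islands and metabolic domains by H-NS ChIP-qPCR, using thoroughly sonicated whole lysate. I cannot be sure this loss occurs in your isolate, but the risk is serious enough that, for now, I would report only that the interphase-enriched domains are poorly transcribed and rich in metabolic genes.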